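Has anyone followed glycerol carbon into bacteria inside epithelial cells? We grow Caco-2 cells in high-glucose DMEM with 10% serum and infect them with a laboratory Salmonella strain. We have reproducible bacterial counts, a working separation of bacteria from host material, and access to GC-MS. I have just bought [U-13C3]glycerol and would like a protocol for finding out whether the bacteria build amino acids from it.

First pilot the tracer with and without glucose, keeping the withdrawal short. In Listeria-infected J774A.1 macrophages, a mere 2.5 mM glucose can eliminate glycerol labelling of host and bacteria while the cells remain healthy. Your DMEM holds about ten times that. The evidence comes from a single cell line and the mechanism is unproven, so treat these conditions as a starting point.

1. Grow your cells in their regular medium up to infection.
2. Wash, then give one set glucose-free DMEM with 20 mM [U-13C3]glycerol and 2 mM glutamine. Give a second set the same medium plus your usual glucose. Dialysed serum is a reasonable but untested way to limit carryover.
3. Keep the first set free of glucose through every medium replacement. If the cells struggle, shorten the incubation, since a small glucose supplement could cost you the signal.
4. Harvest at approximately six hours. Compare host viability and bacterial numbers between sets.
5. Separate bacteria from host material, hydrolyse each protein fraction, derivatise the amino acids and run GC-MS.
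6. Remove the natural abundance contribution. Percentage 13C excess is then 100 × Σ(i × fᵢ)/n, where n is the number of carbons and fᵢ is the proportion of molecules with i labelled.

Start by examining alanine, aspartate and glutamate. If both fractions are blank, suspect failed delivery and draw no conclusion about the bacteria. If label appears only without glucose, use brief withdrawal from now on. If both sets label well, you can keep your normal medium.

Bacterial enrichment distinctly above the host's points to direct use, which you can confirm if a strain unable to catabolise glycerol loses most of that label. Bear in mind that removing glucose may push the bacteria towards glycerol, and that any unlabelled glycerol supplied by the host is invisible here.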